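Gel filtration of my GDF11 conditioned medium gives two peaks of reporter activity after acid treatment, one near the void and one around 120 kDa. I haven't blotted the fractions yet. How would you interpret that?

My best bet is that the 120 kDa peak is the ordinary latent complex and the void peak is GDF11 in aggregates or bound to something large. A 25 kDa mature dimer with two prodomains comes to roughly 100 kDa, and its elongated shape makes it run a little larger.

Aggregation is the likeliest explanation for the void, especially if you overexpressed the protein or concentrated the medium hard. Next is binding to proteoglycans or vesicles. The other real candidate is endogenous TGFβ, whose large latent complex runs at or near the void, is activated by acid and drives the same reporters. Serum, if present, adds more TGFβ, along with α2-macroglobulin as a large carrier.

The quickest test is to reassay both acid-treated peaks with a pan-TGFβ neutralizing antibody or with GASP1, which selectively blocks GDF11 and myostatin. About 10 µg/mL and 100 nM respectively, preincubated for 30 to 60 minutes after neutralization, are reasonable starting points. Follistatin at 0.5 µg/mL is a fallback that spares TGFβ but also blocks activins. Count only what GASP1 blocks as GDF11, checking that it silences a comparable dose of mature standard. Include untreated fractions to confirm latency. A latent contaminant would pass that test too, so also acid-treat equivalent fractions from empty-vector medium. For a check without acid, put untreated fractions on reporter cells transfected with the activating protease TLL2.

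Then blot across both peaks for the mature domain and prodomain. On a reducing gel, expect mature GDF11 near 12.5 kDa, prodomain around 35 to 40 and uncleaved precursor near 50. Mature protein and prodomain together at 120 kDa would support the latent complex, while a high smear in nonreduced void fractions would suggest disulfide-linked aggregates. Precipitate dilute fractions first, because the reporter is much more sensitive than a blot.

If the void activity is GDF11, rerun it in 0.5 to 1 M NaCl. A shift to 120 kDa points to electrostatic binding, so keep the salt high during purification. If it stays put, try fresh, less concentrated medium spun at 100,000 g to remove vesicles and large aggregates. If it is TGFβ, go serum-free or add an affinity step, which also removes any TGFβ the cells make themselves. For a latent GDF11 prep, I'd pool the 120 kDa peak once confirmed and leave the void out.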